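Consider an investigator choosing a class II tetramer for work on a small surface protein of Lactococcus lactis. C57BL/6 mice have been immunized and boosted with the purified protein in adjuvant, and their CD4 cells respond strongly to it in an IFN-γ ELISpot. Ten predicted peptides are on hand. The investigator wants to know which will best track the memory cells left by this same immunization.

Spots in such an assay arise when cells expanded in the animal meet their epitope again and secrete cytokine. The count therefore depends on how the response was divided during priming. After immunization with whole bacteria, it may be spread over so many proteins that useful epitopes escape detection. In that setting, one primes with peptides and recalls with killed bacteria.

Here the immunogen was one small protein, so a strong response is concentrated on a few epitopes. The responding cells were also primed by processing of the very antigen under study. Conventional peptide recall is the right method.

Plate purified CD4 cells with irradiated naive splenocytes, and add each peptide separately. Include intact protein, medium, an irrelevant peptide and ConA, and test adjuvant-only mice in parallel. Subtract medium counts and choose a strong, reproducible, immunization-dependent peptide with one clear binding register. If only the intact protein stimulates, use overlapping peptides to find what the predictions missed. Finally, verify the tetramer by comparing CD44-high CD4 binders in immunized and control mice.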